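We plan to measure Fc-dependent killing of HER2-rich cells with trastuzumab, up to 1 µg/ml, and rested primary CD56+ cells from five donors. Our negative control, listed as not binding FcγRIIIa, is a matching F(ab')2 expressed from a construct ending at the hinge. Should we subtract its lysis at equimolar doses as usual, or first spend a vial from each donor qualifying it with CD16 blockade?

A control described as non-binding, used at high doses with very responsive cells, does make me pause. Disabled molecules often retain a trace of function that abundance and sensitivity can turn into a large signal. Deglycosylated trastuzumab does this: it looks dead in binding and NK92 assays, yet gives about 40% of the parent's lysis with primary cells at 1 µg/ml, and has to be titrated as an antibody some 200-fold weaker.

For that to happen, though, there must be some Fc in the tube, whether weakened or contaminating. Your construct encodes none, and since the fragment isn't cut from whole antibody, no undigested parent can carry over.

Take your first option and keep the vials. Calculate specific lysis from spontaneous and maximum release, then subtract the fragment's value from the parent's at each molar dose, within each donor.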